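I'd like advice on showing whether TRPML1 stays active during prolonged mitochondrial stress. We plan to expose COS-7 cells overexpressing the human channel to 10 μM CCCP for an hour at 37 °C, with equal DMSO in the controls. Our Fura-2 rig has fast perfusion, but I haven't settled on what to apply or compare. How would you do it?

Solvent effects are already covered by your matched DMSO. The harder problem is that prolonged opening leaves two traces, a more responsive gate and, probably, less material behind it. These push evoked release in opposite directions, so a single measurement can mislead about either.

For you, oxidized conditions favour TRPML1 opening while lysosomal Ca²⁺ supplies the signal. A store measurement alone would fall, and might persuade you that signalling through the channel had weakened.

Measure both. Even with overexpression, this treatment reduces the response to GPN, a rough gauge of content, and increases the ML-SA1 peak, probably because sensitization wins over partial depletion. First find an ML-SA1 dose that leaves room for an increase. Apply the two probes to separate sister coverslips in Ca²⁺-free solution with 1 mM EGTA, subtract baselines, and normalize each to vehicle. GPN below one with ML-SA1 above one suggests tonic activity, which you should confirm by looking for larger basal currents in whole-endolysosome recordings.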